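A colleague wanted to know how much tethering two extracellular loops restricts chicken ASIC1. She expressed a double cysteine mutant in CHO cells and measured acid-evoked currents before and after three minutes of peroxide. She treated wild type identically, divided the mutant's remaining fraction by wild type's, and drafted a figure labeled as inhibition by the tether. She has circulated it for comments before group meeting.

Neither single mutant appears in the figure. Peroxide can attack a lone engineered thiol and suppress current beyond rescue by DTT, and her normalization would count that as tethering.

She should test both singles, including DTT reversal, then give fresh cells of all four constructs 1 µM copper sulfate for roughly 40 seconds. This can link a pair without inhibiting controls, although she must confirm that for ASIC1. If only the double responds, stays inhibited after washing and recovers with 10 mM DTT, while peroxide harms a single, copper gives the better number.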